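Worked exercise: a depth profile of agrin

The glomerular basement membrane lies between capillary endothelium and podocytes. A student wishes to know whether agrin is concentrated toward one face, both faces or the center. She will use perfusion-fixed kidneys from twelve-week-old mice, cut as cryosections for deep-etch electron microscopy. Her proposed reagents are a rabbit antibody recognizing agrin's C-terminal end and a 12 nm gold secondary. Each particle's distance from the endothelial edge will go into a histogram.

With this primary and a 12 nm gold secondary, mouse glomerular basement membrane carries very few particles, although its agrin is readily detected by fluorescence. The student's histogram would be nearly empty, and its emptiness would not mean that agrin is scarce. Poor entry of gold into the matrix is one possible explanation, and a weaker conjugate is another.

The remedy is a bridge, an unconjugated antibody that binds the primary and is itself recognized by the gold. With it, agrin appears in two layers. The procedure runs at room temperature unless otherwise specified.

1. Mount thawed sections, roughly 200 nm thick, on coverglass. Refix with 4% paraformaldehyde for 20 minutes.
2. Wash, then quench with 50 mM glycine in phosphate-buffered saline (PBS).
3. Leave overnight at 4°C in PBS with 2% bovine serum albumin, preferably IgG-free. Anti-goat antibodies can recognize bovine IgG, and their binding to goat IgG rules out goat serum.
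4. Apply the agrin antibody in this buffer overnight at 4°C. Keep a control section in buffer alone, and carry it through all later steps.
5. Wash in three changes of PBS, allowing 20 minutes each.
6. Apply the bridge, goat anti-rabbit IgG. Two to three hours at the concentration used for a fluorescent secondary is the starting point for titration. Repeat the washes.
7. Incubate for two hours with 12 nm anti-goat gold, diluted 1:15 in blocking buffer.
8. Wash in three 10-minute changes, fix with 2% glutaraldehyde, and process for deep etching.

Compare particles per length of membrane with the control, then construct the histogram. The added antibody is estimated from its size to put the gold up to about 10–15 nm farther from its target, so features 10–20 nm apart cannot be separated reliably. Layers about 135 nm apart remain distinct. The student should therefore use bridged sections and report the positions of the two main peaks.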